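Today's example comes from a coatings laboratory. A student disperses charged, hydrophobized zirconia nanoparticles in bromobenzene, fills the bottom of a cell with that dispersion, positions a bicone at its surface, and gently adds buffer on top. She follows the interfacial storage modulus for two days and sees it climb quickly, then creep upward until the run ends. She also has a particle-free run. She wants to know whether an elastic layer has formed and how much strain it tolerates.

Ordinarily we read a growing interfacial modulus as a developing film, and the flaw in that reading is that a bicone also responds to sediment lying on the interface. That matters when dense particles are suspended in an upper oil that absorbs water, such as octanol. Water appears to destabilize them, and the aggregates land on the interface even if it repels them. Saturating the oil beforehand may only hasten the process.

Now look at how she filled her cell. Bromobenzene is denser than water and sits underneath, and zirconia is denser still. Any aggregates go to the floor of the cell, away from the interface. She has no reason to run a settling series at different water contents or to discard her late data. She can proceed in the normal way.

First, she checks that the bicone edge stayed at the interface, that the temperature was steady, and that the torque was comfortably above the instrument's lower limit.

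Second, she corrects for drag from both bulk liquids and compares the result with her particle-free run. This shows whether the signal exceeds what the liquids and their impurities produce alone.

Third, she plots the storage and loss moduli against time. A storage modulus well above both the blank and the loss modulus indicates a mainly elastic layer at that frequency. Because hers is still creeping upward, she quotes each value with its age and does not call it an equilibrium value.

Fourth, she runs a frequency sweep at small strain to see over what timescales the layer behaves like a solid.

Fifth, she runs an amplitude sweep, leaving it until last because it damages the layer. She confirms that her earlier strain was within the linear range and records where that range ends.

Finally, she repeats the measurement on fresh interfaces and reports the modulus and limiting strain, with their spread, as properties of the film.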